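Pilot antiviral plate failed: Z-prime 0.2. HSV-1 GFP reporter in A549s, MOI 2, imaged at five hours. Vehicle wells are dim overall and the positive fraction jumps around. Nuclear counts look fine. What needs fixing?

Most likely five hours is too early, leaving GFP so close to the threshold that small background shifts swing the positive fraction. Normal nuclear counts argue against seeding problems or toxicity.

1. Fix the timing first. Try 8 to 12 hours, or 16 to 24 if GFP has a late promoter. Acyclovir won't suppress an immediate-early or CMV-driven reporter much in the first round, so with that control use MOI 0.05 to 0.1 and read spread at 24 to 48 hours.
2. The effective dose may be low or uneven. Vero titres can overestimate infection in A549s, so titrate a fresh aliquot on your cells and dispense from one well-mixed dilution.
3. Imaging may be adding noise. Check focus, use phenol red-free medium, lengthen the exposure, and set one threshold at about the 99.5th percentile of uninfected cells.

To separate these, run one plate at MOI 0.1, 0.5, 2 and 5, with uninfected and inhibitor controls, and image it live at 5, 8, 12 and 24 hours. Fix spare wells at five hours for ICP4 staining. Widespread ICP4 with dim GFP means timing or detection, whereas sparse ICP4 means dose.

Then confirm Z-prime above 0.5 with at least 16 wells per control before screening. If the positive fraction stays noisy, try integrated GFP intensity per cell, which avoids the threshold.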